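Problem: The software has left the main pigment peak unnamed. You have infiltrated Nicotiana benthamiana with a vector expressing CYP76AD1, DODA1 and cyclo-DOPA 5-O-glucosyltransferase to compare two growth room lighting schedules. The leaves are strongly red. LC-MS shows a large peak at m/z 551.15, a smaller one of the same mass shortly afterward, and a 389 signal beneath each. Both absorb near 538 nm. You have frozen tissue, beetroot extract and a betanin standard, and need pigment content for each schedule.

Treat the main peak as betanin and confirm it in the ordinary way. Its identity would be in doubt if CYP76AD1 and DODA1 had been expressed alone, because the host then supplies the sugar and appears to make mainly gomphrenin I, the 6-O-glucoside with the same mass and similar absorbance. Your vector includes a 5-O-glucosyltransferase, which places the glucose where betanin requires it. There is no need to obtain gomphrenin I for this comparison.

1. Take several leaves from each lighting schedule, matched for age and harvest time, because pigment content varies. Include uninfiltrated tissue as a blank.
2. Weigh the frozen, ground material. For each milligram, add 10 microliters of 50% methanol with 1 mM ascorbic acid and 0.5% formic acid. Keep it on ice and spin down the debris.
3. Run the samples, betanin standard and beetroot extract on C18, using 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes as a starting gradient.
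4. Match the large peak to the betanin standard and enter that retention time in the software's compound table. Use the beetroot trace to check the smaller, later peak, which should be isobetanin.
5. Leave the coeluting 389 signals out of any betanidin total. They are most likely fragments formed by glucose loss in the instrument.
6. Build a calibration curve from known betanin concentrations and integrate the sample peaks at 538 nm. Dilute any extract that exceeds the curve's range.
7. Multiply the concentration in milligrams per liter by the extract volume in liters and any dilution factor, then divide by fresh tissue mass in kilograms.

Several hundred milligrams per kilogram is plausible for the complete pathway. Report betanin content for each schedule, and state whether your total includes isobetanin.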